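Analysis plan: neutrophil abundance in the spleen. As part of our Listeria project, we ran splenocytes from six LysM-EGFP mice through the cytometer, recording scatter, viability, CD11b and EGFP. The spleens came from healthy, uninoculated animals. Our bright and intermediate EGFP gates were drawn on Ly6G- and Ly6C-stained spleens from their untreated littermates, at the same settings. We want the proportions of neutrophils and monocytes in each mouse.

Reporter brightness identifies a cell type only under conditions in which independent markers have confirmed the separation. During established splenic Listeria infection, neutrophils and inflammatory monocytes have largely overlapping EGFP histograms, so resting gates mislabel them. These six mice were uninfected, just like the littermates on which the gates were checked, so the gates apply.

Among live, single CD11b-positive cells, we will count EGFP-high events as neutrophils and EGFP-intermediate events as monocytes. We will divide each count by the CD11b-positive total and report both proportions for every mouse.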